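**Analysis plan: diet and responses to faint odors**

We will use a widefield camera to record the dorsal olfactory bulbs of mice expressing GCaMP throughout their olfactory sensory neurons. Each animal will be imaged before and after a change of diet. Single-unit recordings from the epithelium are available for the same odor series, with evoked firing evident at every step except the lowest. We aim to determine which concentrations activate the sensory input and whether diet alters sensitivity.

Each glomerulus's fluorescence sums many axons, so increments lost in single-unit noise can become detectable, improving signal-to-noise by up to √N for N axons. We will therefore analyze the lowest concentration as a possible response. Whole-glomerulus ΔF/F will be averaged within each mouse and session, tested against solvent, and checked for growth with dose. Because this gain is unverified for our camera, further dilutions will bracket the threshold. We will attribute a diet effect to receptor sensitivity only after comparing spike dose-response curves under both diets, since terminal calcium can change without firing changing.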